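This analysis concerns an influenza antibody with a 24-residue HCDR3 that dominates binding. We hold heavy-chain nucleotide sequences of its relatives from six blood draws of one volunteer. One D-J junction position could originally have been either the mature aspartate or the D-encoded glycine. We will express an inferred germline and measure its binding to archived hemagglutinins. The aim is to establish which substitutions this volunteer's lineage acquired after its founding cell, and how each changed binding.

When an inferred germline stands in for the cells a vaccine must prime, ambiguous junction positions should take the residue most common in unexposed people, because each recipient makes new junctions. Here the construct represents one volunteer's founding cell, so that single recombination event is exactly what we want.

We will therefore align the nucleotide sequences to germline genes, build the lineage tree, and infer the ancestral codon as usual. We will express the best-supported ancestor, report its probability at the disputed position, and test both versions if support is divided.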